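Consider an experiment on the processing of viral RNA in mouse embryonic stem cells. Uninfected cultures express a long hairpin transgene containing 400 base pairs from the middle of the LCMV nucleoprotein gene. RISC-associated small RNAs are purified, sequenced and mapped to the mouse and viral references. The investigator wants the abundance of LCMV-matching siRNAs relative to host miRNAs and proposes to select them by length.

Selection by length is appropriate here. It misleads during LCMV infection, when largely Dicer-independent fragments of viral 5′ ends, bearing a non-templated G, extend from their 20-nt peak into the siRNA range and need a separate tally. These cells are uninfected, however, and the hairpin contains only internal sequence, so nothing generates those fragments. Count the 21–23-nt reads matching either arm, multiply by 1,000,000 and divide by host miRNA reads. As usual, confirm a peak near 22 nt on both strands before calling them siRNAs.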